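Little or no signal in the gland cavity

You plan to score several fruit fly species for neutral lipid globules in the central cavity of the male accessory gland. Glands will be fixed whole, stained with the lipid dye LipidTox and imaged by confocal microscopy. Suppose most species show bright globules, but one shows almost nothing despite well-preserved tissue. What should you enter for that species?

Enter "unknown" for now. In *Drosophila willistoni*, globules are hard to detect with LipidTox in whole glands but stain after puncturing. If your species behaves similarly, additional whole glands will only repeat a false absence.

Prepare a few punctured and intact glands from mature virgin males, and treat a known positive, such as *D. melanogaster*, identically. Fix in 4% paraformaldehyde for 20 minutes, then stain for one hour with LipidTox at 1:50 in phosphate-buffered saline (PBS). When imaging, use bright-field and differential interference contrast to confirm that punctured glands still hold their secretion. These views reveal globules but cannot identify lipid.

If only punctured glands stain, enter "present" and open this species routinely. If they remain dark, stain other opened glands for one hour with LysoTracker Deep Red at 1:100 in PBS. It is not lipid-specific, but it checks for a failure peculiar to LipidTox.

Repeat if contents escape, the control fails or the dyes disagree. When retained contents stay dark with both dyes and the control stains, enter "no detectable neutral lipid structures."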